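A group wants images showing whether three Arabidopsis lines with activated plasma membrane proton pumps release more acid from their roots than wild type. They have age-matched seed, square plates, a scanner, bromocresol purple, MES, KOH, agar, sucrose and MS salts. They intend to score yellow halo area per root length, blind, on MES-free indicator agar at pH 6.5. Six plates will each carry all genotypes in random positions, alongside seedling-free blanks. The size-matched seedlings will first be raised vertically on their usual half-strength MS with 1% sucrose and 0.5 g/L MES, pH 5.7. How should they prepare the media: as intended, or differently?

Larger halos around the three activated lines could come from something other than greater acid release. Bigger roots would produce them, but the seedlings are size-matched and area is divided by root length. Thin agar or a favourable position could also enlarge a halo, but every plate carries all genotypes at random, so neither should favour the same lines across six plates. Blind scoring prevents generous outlining of the expected winners, and the blanks will reveal any yellowing of the medium itself.

That leaves acidic buffer carried over from the growth plates. MES at 0.5 g/L is about 2.5 mM, so a microlitre clinging to a root holds about 2.5 nanomoles and gives up roughly one nanomole of protons on moving from pH 5.7 to 6.5. This is a small, single dose that fades as it diffuses, whereas a living root keeps exporting acid. It also cannot push the agar below pH 5.7, and bromocresol purple is only fully yellow near 5.2. Similar roots from the same medium should carry similar amounts, so carryover is a poor explanation for a consistent difference between genotypes.

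If the halos instead came out equal or absent, the obvious suspect would be buffering that hid a real difference. But the indicator agar contains no MES, and the transferred trace is diluted into a far larger volume. Starting at pH 6.5, just above the dye's pKa of about 6.3, means modest acidification will shift the colour. Earlier growth on MES is also unlikely to erase the phenotype, since the pump activation is genetic and goes with the seedlings onto the new plate. Removing MES from the growth medium would let its pH drift, possibly differently for each line, making the seedlings less comparable before the assay begins.

They should prepare the media as intended, raising seedlings on their usual MES-buffered half-strength MS at pH 5.7 and transferring them to MES-free indicator agar at pH 6.5.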